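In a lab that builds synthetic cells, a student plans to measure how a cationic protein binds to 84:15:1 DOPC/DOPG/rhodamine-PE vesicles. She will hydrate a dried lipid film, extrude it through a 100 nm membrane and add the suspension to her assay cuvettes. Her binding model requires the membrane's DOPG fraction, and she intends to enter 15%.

A vesicle's composition arises from the lipids weighed out and from how well each is carried through preparation.

**1. When does this mixture end up differing from its recipe?**

It shifts when small vesicles are fused with Mg²⁺ inside droplets in FC-40 containing Krytox and PEG–PFPE, released overnight and pelleted. That sequence retains DOPC and dye about a third as well as DOPG. Such a product needs comparing with its starting mix by LC-MS/MS with internal standards before its ratio is quoted.

**2. Which detail decides the student's case?**

Her vesicles go directly from hydration and 100 nm extrusion into the assay. Made that way, this mixture shows no detectable change in composition. Whether the droplet route's shift comes from loss into oil or from selective pelleting makes no difference, since her sample meets neither.

**3. What should she prepare and enter?**

Adding extra DOPC would only move her off target. She should weigh out 84:15:1, extrude as planned and enter 15% DOPG in the model.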